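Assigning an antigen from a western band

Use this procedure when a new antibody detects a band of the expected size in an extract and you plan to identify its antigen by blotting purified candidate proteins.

1. Check whether any candidate has a natural partner. Denaturing blots can mislead: chromatibody gives a histone-sized band but binds only paired H2A–H2B. That specificity is reproducible by ELISA, while the blot evidence is unquantified and limited to this nanobody.
2. Load the pair, each subunit at matched amounts, and the original extract, because single subunits alone can miss the target.
3. If one subunit reacts, conclude that no partner is needed.
4. If only the pair reacts, confirm by ELISA and by overlay (adding soluble partner to blotted subunit) before naming the complex.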